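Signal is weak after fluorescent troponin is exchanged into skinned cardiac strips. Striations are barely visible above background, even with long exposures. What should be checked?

Poor incorporation or poorly labeled protein is most likely. Run an exchanged strip beside known amounts of the troponin stock on a gel, and scan fluorescence before staining. A dim stock implicates labeling, a bright stock with a dim strip implicates exchange, and two bright lanes implicate imaging.

1. If exchange is low, use intact troponin complex at about 1 mg/mL or more, overnight at 4 °C with protease inhibitors. Spin it first and measure what remains soluble. A bright rim with a dark core calls for thinner strips and more thorough skinning in 1% Triton.
2. If labeling is low, measure dye per protein, aiming for about 0.8 or better at a single site. Remove DTT before relabeling with fresh thiol-reactive dye, then remove free dye.
3. If background is high, wash several times in relaxing solution and compare with an unlabeled strip. Cardiac autofluorescence is strong in blue and green, so a red dye may help.
4. If the gel looks good, check the filters and image near the surface by confocal, with the strip relaxed at about 2.2 to 2.3 µm. At short lengths, thin filaments span nearly the whole sarcomere and hide the banding.

If striations are also poor in transmitted light, start with fresh tissue.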